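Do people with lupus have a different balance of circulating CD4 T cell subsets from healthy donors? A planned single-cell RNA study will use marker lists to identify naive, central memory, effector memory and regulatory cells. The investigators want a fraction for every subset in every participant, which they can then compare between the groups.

Each fraction counts winning scores, so begin with what decides a winner. Write a gene's log-normalized expression as its dataset mean plus a cell-specific deviation. Subtracting controls from markers gives:

score = difference in deviations + difference in dataset means.

Only the first term describes the cell. SCANPY and Seurat leave the second in place when abundant blood cell markers draw controls from the wide top expression bin. That term differs by list and can hand related subsets to one label, distorting every fraction.

We therefore want controls that bring the second term close to zero, which leads to Adjusted Neighborhood Scoring (ANS). Pool patients and healthy donors, order genes by mean expression, and remove markers in the top 50. Give each remaining marker the 100 neighboring controls that best match its mean. Average the marker-minus-control values per list, and take each cell's maximum.

ANS improves T cell labeling, but balanced accuracy for CD4 states is still only roughly 60%. Calculate participant fractions from ANS labels, and verify any disease difference by flow cytometry.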